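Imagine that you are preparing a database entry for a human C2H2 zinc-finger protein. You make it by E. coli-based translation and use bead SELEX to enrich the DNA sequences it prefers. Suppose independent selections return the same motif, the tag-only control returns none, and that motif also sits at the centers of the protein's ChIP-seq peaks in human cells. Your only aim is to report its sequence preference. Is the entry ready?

A hasty verdict would reject a good motif because the protein came from a bacterial system. Let us recall where that worry belongs. When human C2H2 arrays go through bead SELEX, E. coli-based translation and HEK293 lysate each give motifs less than a fifth of the time. Wheat germ extract gives them about half the time. That is why we start untested arrays in wheat germ and treat empty selections as unresolved.

Now look at what you have. Your selection succeeds, it repeats, and a different assay in human cells points to the same sequence. The difference between sources lies in how often you get an answer. When they do work, their sequence preferences agree closely. You need not settle whether expression or some other part of the protocol causes the failures, since your preparation has escaped them either way.

So proceed as you normally would. Build the motif from the replicate selections, describe how the protein was made and cite the ChIP-seq agreement. Keep the preparation and submit the entry.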